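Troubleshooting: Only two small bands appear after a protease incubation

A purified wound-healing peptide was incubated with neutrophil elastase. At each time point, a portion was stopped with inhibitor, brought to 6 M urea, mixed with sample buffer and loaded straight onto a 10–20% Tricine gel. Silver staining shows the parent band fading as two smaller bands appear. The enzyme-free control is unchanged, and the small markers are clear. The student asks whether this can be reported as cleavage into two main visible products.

Yes, that reading is appropriate. Few bands from a urea-containing sample are suspect when wound fluid has been ultrafiltered in urea alone. Peptides are then poorly recovered in the filtrate, probably because they remain with large proteins or the membrane, and the sample needs re-extraction with RapiGest or trifluoroacetic acid.

Here the reaction mixture went straight onto the gel. There was no filtration step at which fragments could be left behind, so an extraction comparison would serve no purpose.

Proceed with the ordinary analysis. Estimate the apparent sizes of both products from the markers, and follow the decline of the parent band over time. The stable enzyme-free control supports attributing the change to elastase. Describe the result as two main stained product bands, bearing in mind that very short fragments can escape detection on any such gel and that silver intensity is only roughly quantitative. If the exact cleavage sites are needed, acidify and desalt the remaining stopped reaction, then identify the fragments by LC-MS/MS without further digestion.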